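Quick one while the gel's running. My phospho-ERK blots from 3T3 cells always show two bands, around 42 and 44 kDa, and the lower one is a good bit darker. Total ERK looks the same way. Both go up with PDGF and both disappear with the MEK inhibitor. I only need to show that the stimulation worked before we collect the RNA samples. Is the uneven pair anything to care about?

No, that's normal. The upper band is ERK1 (44 kDa) and the lower is ERK2 (42 kDa), which is more abundant in 3T3 cells, as your total ERK blot shows. Both phospho bands rising with PDGF and disappearing with the MEK inhibitor is just the evidence you need that the stimulation worked.

If you want a number, box both bands together and divide phospho by total ERK, using an exposure where the lower band isn't saturated. Otherwise, save the image and go ahead with the RNA collection.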